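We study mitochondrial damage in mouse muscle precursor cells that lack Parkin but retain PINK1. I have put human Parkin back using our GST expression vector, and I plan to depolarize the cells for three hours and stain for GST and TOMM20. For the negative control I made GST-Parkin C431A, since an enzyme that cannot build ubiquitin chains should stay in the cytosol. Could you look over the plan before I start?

Change that control, because GST-C431A may well move to mitochondria. PINK1 makes a little phospho-ubiquitin without Parkin's help. GFP- or HA-tagged Parkin must add more ubiquitin to recruit strongly, but GST dimerizes, so each docked molecule probably brings a partner and may hold on longer.

1. Make HA-tagged wild type and C431A. This pair tests the need for catalysis, and the mutant is your low-recruitment control.
2. Run both GST constructs beside them. Wild type alone cannot expose rescue by the tag.
3. Add GST-C431A/A320R, which disrupts phospho-ubiquitin binding and should stay cytosolic.
4. Score over 100 cells per condition in each of three experiments, including vehicle controls.

The evidence comes from overexpression in one cell line, so these comparisons are also your check that it holds in mouse muscle cells. Do not read enrichment as restored mitophagy.

If you later want Parkin's E2 partners, the effect becomes useful. Oligomeric Ash-Parkin C431A can hold E2s fused to tetrameric Azami-Green in visible foci.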